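How would you know if quality control were throwing away good data? DNA from phenolic-rich roots, extracted with an inhibitor-removing kit, can have dreadful absorbance ratios and still amplify fungal targets. The contaminants absorb light without necessarily stopping the enzyme. You find out only by trying PCR on a reject.

Or consider recording from tiny immune cells taken from tumours. Their proton currents are slight, and electrical leak distorts the usual identifying measurement, so conventional criteria would probably refuse many real currents. In each case, the rule describes a familiar good specimen, and some true specimens don't resemble it.

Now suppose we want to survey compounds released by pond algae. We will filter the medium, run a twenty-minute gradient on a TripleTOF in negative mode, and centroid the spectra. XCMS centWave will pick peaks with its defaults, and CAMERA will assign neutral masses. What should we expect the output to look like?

Once more, candidates face a fixed test before anyone sees them, so its mistakes should cluster among the least typical. The test is centWave's prefilter, requiring three scans at intensity 100, and the counterparts of those tiny currents are minor adducts and fragments. CAMERA needs two related ions. I would therefore suspect plenty of deprotonated peaks but few masses, making the medium seem poorer than it is.

With centroided positive-mode TripleTOF data, this default can discard most companions while retaining most protonated ions. Whether negative mode suffers equally needs checking. Unlike the purity ratio, our test can simply be retuned on the same data. Begin with `prefilter = c(0, 0)` and retention-time grouping, without demanding near-identical peak shapes. Spike in known compounds at realistic concentrations, identify their companions in the raw spectra, and restore the default only if it keeps those companions too.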